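The Ai65F mouse reporter is meant to mark cells in which the recombinase Flp has removed a stop cassette. For unknown reasons, it also lights up gut and bladder blood vessels without Flp, falsely suggesting that they express the gene being mapped.

In E. coli, a traditional RNA polymerase mutant is meant to abolish one binding site for the stress signal ppGpp. It possibly retains some binding, and its mild phenotype understates the site's role in surviving DNA damage. The cases share a logic, if not a mechanism: an assumed zero goes unverified.

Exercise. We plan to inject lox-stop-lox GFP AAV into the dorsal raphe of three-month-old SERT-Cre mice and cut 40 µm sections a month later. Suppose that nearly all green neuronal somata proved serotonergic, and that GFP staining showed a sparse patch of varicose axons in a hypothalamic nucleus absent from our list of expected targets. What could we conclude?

Solution. The fibers' identity rests on a genetic block holding everywhere it should. Blocks that merely reduce activity let some signal through, and it gets credited to the intended source. Our stop cassette is being trusted as the polymerase mutant was, and the patch could be our equivalent of the glowing vessels. Calling it serotonergic might invent a pathway.

We have only a candidate terminal field. Both lox-stop-lox and FLEX vectors express without Cre, and about 1–10% of labeled ascending axons can be non-serotonergic despite reassuring somata. Driver-free controls expose Ai65F's reproducible background, but viral leak varies between animals, and such controls cannot identify a given axon. Stain this and every other field for GFP, serotonin transporter and serotonin. Accept only fields where one of the latter two runs along the GFP fibers through a confocal stack, and report the rest as unconfirmed.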